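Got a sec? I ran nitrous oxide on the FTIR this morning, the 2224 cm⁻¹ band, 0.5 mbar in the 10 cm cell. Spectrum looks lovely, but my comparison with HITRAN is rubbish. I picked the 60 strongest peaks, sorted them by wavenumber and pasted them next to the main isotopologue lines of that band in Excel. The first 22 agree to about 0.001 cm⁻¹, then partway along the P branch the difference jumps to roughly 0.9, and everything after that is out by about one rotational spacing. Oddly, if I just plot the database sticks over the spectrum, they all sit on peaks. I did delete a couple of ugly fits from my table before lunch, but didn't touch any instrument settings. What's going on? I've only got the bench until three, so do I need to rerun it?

Your rows have almost certainly slipped out of step, so you shouldn't need to rerun. Neighbouring N₂O lines are about 0.84 cm⁻¹ apart near the band centre, widening along the P branch, so one missing row gives just the jump you see. The stick overlay shows that the spectrum and calibration are fine.

Look at the 23rd HITRAN line and find it in your spectrum. Most likely it's one of the fits you deleted. Otherwise it missed your top 60, or a hot-band or isotopologue peak crept into the table, although an intruder would usually give one odd residual before the steady offset. Check further down too, since a second deletion could cause another slip.

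To fix it, match by wavenumber. With an observed position in A2 and HITRAN positions in H2:H200, use =INDEX($H$2:$H$200,MATCH(MIN(ABS($H$2:$H$200-A2)),ABS($H$2:$H$200-A2),0)), entered with Ctrl+Shift+Enter in older Excel. Flag differences above about 0.005 cm⁻¹, and mark ugly fits in a separate column so that their rows survive.

That should take ten minutes, so do it while you have the bench. Also see whether those ugly peaks bottom out near zero transmission, as the strongest lines can saturate at this pressure. If you want intensities as well as positions, use the remaining time for a scan at about 0.05 mbar.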